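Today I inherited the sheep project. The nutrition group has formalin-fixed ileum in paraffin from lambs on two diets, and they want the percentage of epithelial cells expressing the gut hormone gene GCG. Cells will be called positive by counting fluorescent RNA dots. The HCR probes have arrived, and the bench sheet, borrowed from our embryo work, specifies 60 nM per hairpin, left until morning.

These cells are rare, so a few false calls would matter. That much hairpin overnight can generate dots unrelated to the RNA, yet stopping early would sacrifice brightness I need in autofluorescent gut. Concentration is my other lever. I'll leave the time alone and dilute tenfold, to 6 nM each, which reportedly lowers background while leaving dots countable. That is one lab's experience, and sheep may differ. Neighboring sections will therefore get 6, 20 or 60 nM, each with a probe-free partner, and I'll keep the weakest mix that preserves detection of known positive cells.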